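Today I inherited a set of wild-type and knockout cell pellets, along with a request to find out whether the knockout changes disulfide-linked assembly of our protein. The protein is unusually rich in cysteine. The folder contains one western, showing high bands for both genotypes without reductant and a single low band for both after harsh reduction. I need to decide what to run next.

I cannot call these equal yet. Any tethered subunit runs high, however many bonds hold it, and breaking everything removes the distinction. I need the middle ground, where loosely held subunits should fall away first.

I'll split thiol-blocked lysates across 0, 1, 4, 10 and 30% β-mercaptoethanol as a first guess, going high because an ordinary reducing dose may be incomplete here. Protein concentration, time and heat must match. Wherever wild type gives a clear mixture, I'll compare oligomer over total signal, then repeat independently. That tells me about reductant resistance, and only indirectly about crosslinks.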